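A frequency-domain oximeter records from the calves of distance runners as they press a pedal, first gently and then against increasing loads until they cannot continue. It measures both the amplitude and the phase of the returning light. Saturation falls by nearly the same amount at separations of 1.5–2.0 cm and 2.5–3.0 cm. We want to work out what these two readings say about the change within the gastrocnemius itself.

Suppose skin transmits a fraction T of the light at every distance r. Then log[T × A(r)] = log T + log A(r), so skin drops out of the slope. Fat does not, because the path through it varies with distance.

As a simple approximation, let q be muscle's share of the sampled hemoglobin, held constant. Then:

measured fall = q × muscle fall + (1 − q) × fat fall.

Fat desaturates less, so the measured fall shrinks with q. Two pairs with similar q will agree even when both are well below one.

This gives two tests. First, thicker fat lowers q. Measure thickness under the probe, even in lean runners, and fit each pair's gentle-work-to-exhaustion fall as a + b × thickness. A negative b supports dilution, subject to its confidence interval and to confounding by sex or fitness. Second, muscle is richer in total hemoglobin (HbT), so a positive 100 × (HbT_long − HbT_short)/HbT_short suggests layering.

Neither test determines q or a correction factor. Direct evidence is thin and concerns the thigh, so check your own calf data.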